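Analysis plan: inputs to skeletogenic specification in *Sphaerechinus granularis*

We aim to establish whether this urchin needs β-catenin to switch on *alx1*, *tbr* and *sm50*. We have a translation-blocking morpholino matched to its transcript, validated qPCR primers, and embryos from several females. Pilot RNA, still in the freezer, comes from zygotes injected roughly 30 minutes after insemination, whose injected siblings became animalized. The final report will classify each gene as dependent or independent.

The classification will rest on eggs injected before fertilization. In *Paracentrotus lividus*, skeletogenic genes require β-catenin, but about 20 minutes of translation after fertilization activates them at roughly control qPCR levels. A later morpholino spares that protein while still animalizing the embryo. Unchanged expression in our pilot would therefore settle nothing.

1. We will split each batch into eggs injected before fertilization, siblings injected afterward, and uninjected controls, recording all injection times.
2. To map timing, we will load additional eggs with the morpholino paired to a complementary photocleavable oligonucleotide. We will release it with 365 nm light before fertilization, 20 minutes afterward, and at intervals through blastula stages.
3. Release before fertilization must reproduce the plain morpholino phenotype and silence a reporter bearing the target site. Irradiated uninjected and unirradiated injected embryos will serve as controls. A minority of the latter may gastrulate late.
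4. We will collect late blastulae to assess activation and mesenchyme blastulae to assess maintenance, staging by the controls.
5. We will measure *foxA* and *gcm* alongside the skeletogenic genes. A fall of more than twofold after a later block will indicate that the morpholino is active.
6. We will examine *tbr* by in situ hybridization, scoring cell number, arrangement and ingression, which bulk RNA can miss.

A gene lost only with the earliest block will be classified as dependent, with brief production sufficient. The earliest release that leaves expression normal will give an upper bound on the production time required. Only a gene that withstands a verified block before fertilization will be reported as showing no detectable dependence.

The *P. lividus* timings rest on limited replication with photorelease, and their extension to direct injection is inferred, so we will recalibrate for our species and temperature. A twofold cutoff can miss modest reductions. Our windows will describe protein production, which may end well before nuclear activity does.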